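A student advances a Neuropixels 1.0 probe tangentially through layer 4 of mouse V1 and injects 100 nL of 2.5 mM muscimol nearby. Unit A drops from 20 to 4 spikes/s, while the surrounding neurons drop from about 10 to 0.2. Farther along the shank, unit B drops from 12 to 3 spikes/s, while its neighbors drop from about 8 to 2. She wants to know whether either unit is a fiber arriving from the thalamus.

**1. Does losing most of its spikes make A cortical?**

No. Thalamic axons can lose around four fifths of their firing under cortical muscimol, so demanding a steady rate would reject real ones. Divide the later rate by the earlier one. A retains 0.2 and its neighbors 0.02. Continued activity in nearly silent tissue makes A a candidate.

**2. B retains 0.25. Is it a better candidate?**

No. Its neighbors also retain 0.25, so that patch was inadequately silenced. B stays unclassified, and no validated cutoff could rescue the comparison.

**3. What would establish A's origin?**

She should verify that its waveform stayed stable, then average up to 50,000 raw spikes on every channel, correcting sampling offsets and clipping the display near 5 µV. A brief spike followed by a peak lasting over 1 ms across more than 10 channels makes A a putative thalamic axon. Confirmation comes if tetrodotoxin in the visual thalamus (100 nL, 100 µM) abolishes the leftover firing. Since findings vary between labs, this also checks whether axons slow in her preparation.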